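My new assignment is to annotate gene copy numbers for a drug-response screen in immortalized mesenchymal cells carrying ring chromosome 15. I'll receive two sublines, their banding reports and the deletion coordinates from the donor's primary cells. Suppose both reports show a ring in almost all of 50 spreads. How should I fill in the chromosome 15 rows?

I could paste in the donor coordinates, but they describe cells from before immortalization and expansion. Do the spreads bridge that gap? They only assure me that dividing cells have a ring. In iPSCs, copy number along a ring chromosome can depart from the donor's while nearly every metaphase still displays it. I don't know whether these mesenchymal cells do the same, so I'll treat it as a risk and measure.

The essential thing is to get a pellet from each harvest used to seed the screen. I'll have both DNAs run on a copy-number array with SNP probes, then read each against the donor profile and its banding report. One subline can't vouch for the other.

Given a calibrated signal and a two-copy reference, I can turn each segment's log2 ratio L into copies with 2 × 2^L. That will be a culture average, so I shouldn't force it to an integer.

I'll request the pellets today. Matching sublines get the donor coordinates, and for any mismatch I'll first try annotating from its own array.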